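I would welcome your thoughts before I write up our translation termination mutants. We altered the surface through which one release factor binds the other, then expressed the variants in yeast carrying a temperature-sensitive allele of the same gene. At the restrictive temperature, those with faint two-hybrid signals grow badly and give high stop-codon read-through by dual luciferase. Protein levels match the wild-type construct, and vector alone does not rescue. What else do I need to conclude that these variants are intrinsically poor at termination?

The standard reading treats the heated host as having no release factor of its own, yet the inactive protein may still be there, holding the partner. Your wild-type construct can compete with it. A weak binder may lose, even though it would work adequately alone. Growth and read-through would both be biased, and your controls would look just as they do. Faint two-hybrid signals do not settle this, because variants with no signal can still support growth.

What matters most is testing without the resident protein.

1. Put the chromosomal gene under a doxycycline-repressible promoter, or shuffle your plasmids into a deletion strain. Confirm loss on a blot that separates resident from plasmid product by size or tag.
2. Use identical constructs in both hosts. Add a partly defective variant with normal binding if you have one, as it should score alike in each.
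3. Carry along the good complementers. Where a protein forms dimers or larger assemblies with itself, resident subunits can sustain a mutant that would fail alone.
4. Grow the new host at the restrictive temperature as well as its usual one. Otherwise, recovery might only mean that your variant prefers cooler conditions.
5. Repeat the reporter assay in that host. Percent read-through is 100 × (firefly/Renilla for the stop codon)/(firefly/Renilla for a sense codon).
6. Compare hosts at the same temperature. Improvement confined to weak binders points to competition, so re-express the temperature-sensitive protein and see whether the defect returns. Any defect that survives removal is the variant's own.

The evidence for competition is limited and qualitative, and labs have seen bias in both directions, so let this comparison establish its size for each variant. Meanwhile, write that they complement poorly in the temperature-sensitive background, and list competition as a possible explanation.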